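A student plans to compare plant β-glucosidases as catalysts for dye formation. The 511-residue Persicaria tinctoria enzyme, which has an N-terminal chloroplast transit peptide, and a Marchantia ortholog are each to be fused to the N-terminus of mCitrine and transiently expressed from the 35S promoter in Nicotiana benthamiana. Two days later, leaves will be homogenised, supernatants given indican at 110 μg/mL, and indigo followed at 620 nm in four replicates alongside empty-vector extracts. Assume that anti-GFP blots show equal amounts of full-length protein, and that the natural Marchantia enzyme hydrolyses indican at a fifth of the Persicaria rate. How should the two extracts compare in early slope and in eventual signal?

I start from what a colorimetric glucosidase assay assumes. It works best with soluble, purified enzyme releasing a product that is immediately coloured and stays dissolved. Here I have crude leaf extract, and the released indoxyl must oxidise and dimerise into poorly soluble indigo. Oxidation would have to be slower than hydrolysis in both extracts to erase their difference. With aeration near neutral pH, I expect a short lag and perhaps some compression of the ratio. Mixing before readings should limit settling, while the empty-vector extracts account for leaf pigments and host glucosidases.

I also wonder whether equal protein means comparable active enzyme. A tag ahead of the transit peptide could block import, but mCitrine sits at the C-terminus, leaving the peptide free to work in another plant's chloroplasts. Homogenisation releases the soluble enzyme, and the blots argue against unequal expression or degradation. Nothing here suggests the fivefold selective inactivation needed to cancel the advantage.

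The endpoint depends on substrate. Indican at 110 μg/mL is about 0.37 mM, and two molecules make one indigo, so both reactions have the same ceiling of about 0.19 mM, somewhat reduced by side reactions.

I therefore expect the Persicaria extract to show a background-corrected early slope roughly five times the Marchantia slope, or somewhat less if oxidation lags. Both should eventually reach a similar signal above empty vector, provided they remain active, with Marchantia taking roughly five times longer. A reading before completion will still favour Persicaria.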